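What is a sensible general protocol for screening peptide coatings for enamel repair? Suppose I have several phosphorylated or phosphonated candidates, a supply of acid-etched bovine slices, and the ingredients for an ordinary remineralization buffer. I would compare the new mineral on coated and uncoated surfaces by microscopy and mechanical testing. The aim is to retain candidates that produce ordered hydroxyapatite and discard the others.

Screen in commercial artificial saliva for six days at 37 °C, and replace the liquid daily. A buffer-only screen risks false negatives. Two related peptides that organize regrowth in saliva leave surfaces as disordered as uncoated ones after three days in remineralization buffer. How widely this applies, and what causes it, remain unsettled.

Give each etched slice 12 hours with 25 µM preassembled peptide beforehand. Your comparison groups should be uncoated, unmodified-peptide, etched-only and sound enamel, ideally with a coating known to work. Good candidates show early alignment by day three and dense, ordered layers by day six. Confirm this with cross-sectional scanning electron microscopy and nanoindentation. Calcium and phosphate uptake is a poor substitute, since ineffective coatings can increase it too.

If you prefer your buffer, run coated and uncoated slices in both media for six days. That tells you which medium suits a coating, though not why. Failure in both needs a working reference coating to separate a bad candidate from a bad setup. Keep the buffer where coated slices alone gain a hard, ordered layer, and switch where that happens only in saliva.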